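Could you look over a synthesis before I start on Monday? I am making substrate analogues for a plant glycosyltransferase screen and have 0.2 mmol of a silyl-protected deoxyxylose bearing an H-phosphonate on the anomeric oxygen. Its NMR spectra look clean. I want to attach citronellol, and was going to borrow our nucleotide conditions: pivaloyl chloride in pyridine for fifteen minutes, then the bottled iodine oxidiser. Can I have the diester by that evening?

Book two days for the reaction, and change the solvent to 2,6-lutidine. On a sugar this reactive, activated anomeric phosphorus is a good leaving group. Pyridine can take its place and divert much of your material into an N-glycosyl pyridinium salt, whereas lutidine is too crowded to attack readily. Leave the bottled oxidiser on the shelf as well, since it usually contains pyridine.

Dry your salt by toluene co-evaporation and overnight vacuum. Give it ten minutes with 1.0 mmol of citronellol in 3 mL of dry lutidine, then drip in 0.5–0.9 mmol of pivaloyl chloride at room temperature. Let ³¹P NMR decide the endpoint, which should come after roughly a day.

Next, oxidise for an hour at 0 °C with 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water. Quench with thiosulfate in triethylammonium bicarbonate, extract into chloroform and purify on silica with 1% triethylamine in the eluent. Look for phosphorus near −2 ppm, still coupled to the anomeric proton.

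Budget for about 40%, or as little as a quarter with a terpenol. This advice is extrapolated from a protected azidoarabinose, so try a small portion first.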